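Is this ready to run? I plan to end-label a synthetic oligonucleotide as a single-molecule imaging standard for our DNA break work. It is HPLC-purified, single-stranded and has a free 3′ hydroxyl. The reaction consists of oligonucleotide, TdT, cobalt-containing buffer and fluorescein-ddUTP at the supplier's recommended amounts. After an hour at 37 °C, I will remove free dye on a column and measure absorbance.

A blocked end is the first thing most people would ask about, but yours has the hydroxyl that TdT needs.

Asking an enzyme to use a bulky substrate can also go badly when an easier one is available, since the easier one takes its turns. That is probably why ordinary TUNEL mixes miss individual breaks: natural dNTPs build some tails containing no dye. Break counting accordingly uses excess dye and about 12 hours.

Such competition needs a second nucleotide, and your reaction contains only one. Anything TdT adds carries fluorescein, and the dideoxy sugar stops extension there. Run it for the hour at the supplier's amounts, clean it on the column, and measure absorbance as planned.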